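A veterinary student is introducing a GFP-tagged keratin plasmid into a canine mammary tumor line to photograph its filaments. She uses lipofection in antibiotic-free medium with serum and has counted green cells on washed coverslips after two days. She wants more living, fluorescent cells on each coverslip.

**1. What might her counts miss?**

They omit cells that detached through lipofection-induced apoptosis, which her medium does not necessarily prevent.

**2. What should she change?**

She should inhibit caspases with 100 µM Q-VD-OPh, starting 20 minutes before transfection and continuing throughout both days. This can improve survival and the percentage expressing GFP.

**3. How will she know it helps?**

The evidence comes from human lines, so she should compare live green cell totals with a matched DMSO control, pooling attached and floating cells and using a viability dye.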